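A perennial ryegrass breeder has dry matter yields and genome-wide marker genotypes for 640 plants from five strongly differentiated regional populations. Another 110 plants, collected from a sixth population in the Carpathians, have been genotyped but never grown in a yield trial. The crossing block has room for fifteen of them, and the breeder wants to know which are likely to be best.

A hasty ranking, made with ancestry as a fixed effect, risks putting the Carpathian plants in the wrong order. A population factor usually costs some accuracy, plausibly because it discards regional contrasts that help estimate allele effects. Fixed principal components (PCs) are often harmless, but their unshrunk slopes can extrapolate badly, occasionally costing several tenths in correlation. Random cross-validation hides both losses because every population remains in training.

First adjust yields for design effects, preserving genetic differences among populations. Then fit genomic BLUP, y = μ + u + e, with Var(u) = Gσ², where the genomic relationship matrix G covers all 750 plants. Keep the intercept as the only fixed effect and rank on predicted u.

Findings differ among laboratories, so check this default. Omit each measured population in turn and correlate predictions with yields within it, for every candidate model. Examine mean accuracy and the worst loss, switching only for consistent gains. Finally, subtract the leading PCs' contribution from G. If few links to the training plants remain, treat the Carpathian ranking cautiously.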